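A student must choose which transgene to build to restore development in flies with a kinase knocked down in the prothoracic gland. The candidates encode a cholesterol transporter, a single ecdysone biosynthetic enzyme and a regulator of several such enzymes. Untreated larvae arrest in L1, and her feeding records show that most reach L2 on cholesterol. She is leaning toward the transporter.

Molting requires enough hormone, and output depends on both substrate and remaining enzyme activity. Added cholesterol can therefore pay for one molt even when enzymes are what is lacking, so her records cannot select a construct.

Reaching L3 demands sustained output. She should score final stages across successive precursors and calculate (precursor − vehicle)/(ecdysone − vehicle) from L3 fractions. A cholesterol value near one, with development completed, favors the transporter. A sudden rise favors an enzyme in that interval. A gradual rise favors the regulator, provided ring gland transcripts agree.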